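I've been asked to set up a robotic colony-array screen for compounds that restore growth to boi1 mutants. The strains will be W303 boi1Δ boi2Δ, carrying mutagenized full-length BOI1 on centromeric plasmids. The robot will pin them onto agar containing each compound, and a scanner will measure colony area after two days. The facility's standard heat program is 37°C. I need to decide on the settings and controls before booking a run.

Everything depends on the untreated mutants failing, so I need to settle that before adding any compounds. I can't assume the standard program is strict enough merely because it is hot. In BY4741/2 lacking BOI1 and BOI2, some plasmid-borne mutants of full-length BOI1 grow at 26°C, fail at 35°C and grow quite well at 37°C. If mine did that, the scanner would find big colonies on the untreated plates too, and real rescue would be hidden.

That reversal isn't established for W303, so I'll start from 35°C, the default for full-length BOI1, and let my own strains decide.

First, I'll shuffle out the covering wild-type copy at 26°C and keep the source arrays there. The alleles stay on their plasmids.

Second, I'll measure the temperature on the shelves that the facility actually uses.

Third, I'll spot identical serial dilutions of each mutant and its parent on matched plates, one set at 35°C and a separate set at 37°C, for two days. If a mutant grows clearly better at 37°C while the parent grows well at both, it has the reversal. I'll keep it as long as it fails at 35°C. Any allele that fails only at 37°C will go on its own array at that temperature. I won't try to solve a problem by simply going hotter, because that would be another untested condition.

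Fourth, I'll pin a compound-free array at each chosen temperature to confirm that the failure also shows up as small colony area with the robot's inoculum.

Fifth, I'll place solvent-only plates among the compound plates, since a shelf running warm could pass for rescue. A compound will count only where the neighboring untreated mutant has failed.

I'll book the dilution plates and the pinning pilot first, then run each allele at the temperature where I have watched it fail.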